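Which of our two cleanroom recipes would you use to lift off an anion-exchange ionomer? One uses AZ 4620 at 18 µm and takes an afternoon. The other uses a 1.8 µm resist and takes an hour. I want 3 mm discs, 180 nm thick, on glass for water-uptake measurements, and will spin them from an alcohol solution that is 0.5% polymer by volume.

Best answer: Consider what the walls must divide, which is a liquid far deeper than the residue it leaves. As the level falls, high barriers break the surface early, while the solution can still withdraw into compartments. Low ones probably surface too late and get coated over along with everything else.

Your 180 nm corresponds to 36 µm of solution. On that rough picture, the 18 µm wall appears with half the liquid remaining, and the 1.8 µm wall only once 95% has gone. The quick recipe could thus leave discs attached to a sheet that tears them on removal.

I'd try the 18 µm recipe. The recommended start for spin-cast Nafion is 15–20 µm, about a hundredfold over the dry film, and tenfold shouldn't be taken as sufficient. That comes from one laboratory's practice and may not transfer to your polymer. Coat a spare slide, make sure the resist survives your solvent and strips after your bake, then look for rims, bridges and absent discs. If you find bridges, lower the polymer loading while staying at 18 µm.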